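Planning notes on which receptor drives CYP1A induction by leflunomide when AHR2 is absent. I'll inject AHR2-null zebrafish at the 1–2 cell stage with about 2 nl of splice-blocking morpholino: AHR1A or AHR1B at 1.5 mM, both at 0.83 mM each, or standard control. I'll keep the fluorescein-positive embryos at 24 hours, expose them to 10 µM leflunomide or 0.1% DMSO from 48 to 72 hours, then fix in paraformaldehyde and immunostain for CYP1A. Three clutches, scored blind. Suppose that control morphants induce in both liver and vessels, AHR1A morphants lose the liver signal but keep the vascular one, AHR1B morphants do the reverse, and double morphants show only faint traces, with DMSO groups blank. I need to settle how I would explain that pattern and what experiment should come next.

Blank DMSO groups show that the signal depends on leflunomide, and control morphants show that both tissues can respond without AHR2. Each single knockdown removes one domain and spares the other.

Could morpholino toxicity or developmental delay explain this? General damage would not readily give reciprocal losses, and the surviving domain in each group shows that drug uptake and staining worked. The double knockdown also uses a similar total dose, 1.66 versus 1.5 mM. Its faint traces fit incomplete knockdown, given the lower dose of each morpholino and dilution by 72 hours, so they do not require another receptor.

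I would conclude that, without AHR2, leflunomide induces CYP1A mainly through AHR1A in liver and AHR1B in vessels. This establishes a tissue-specific requirement, though not direct binding.

The next experiment is to make ahr1a, ahr1b and combined mutants on the AHR2-null background and repeat the exposure with blinded scoring and tissue markers. I predict loss of liver, vascular and both signals, respectively, with the tissues themselves intact.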